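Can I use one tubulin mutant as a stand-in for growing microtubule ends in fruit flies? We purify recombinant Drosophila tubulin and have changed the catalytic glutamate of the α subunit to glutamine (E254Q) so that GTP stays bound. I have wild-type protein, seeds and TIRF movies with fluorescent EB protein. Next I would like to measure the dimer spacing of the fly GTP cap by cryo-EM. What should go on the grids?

Best answer: Dilute E254Q into E254N, starting at 20% Q and 80% N, and adjust the ratio until plus ends grow as fast as your wild type at equal total tubulin. Glutamine looks harmless, but in human tubulin pure Q grows and nucleates too fast, curves, and shows only about half the lattice expansion of the best mimic. That starting ratio comes from human α1B/βIII and may not transfer to flies, so sample 5–30% Q yourself. Before freezing grids, check properties you did not tune against wild type: nucleation, stiffness and protofilament number.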